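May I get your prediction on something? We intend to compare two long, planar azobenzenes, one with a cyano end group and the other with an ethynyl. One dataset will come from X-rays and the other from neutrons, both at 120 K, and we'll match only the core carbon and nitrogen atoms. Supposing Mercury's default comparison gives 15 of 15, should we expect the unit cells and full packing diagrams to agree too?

Most people would worry that X-rays and neutrons place hydrogens differently, but your atom selection excludes them.

I would pause instead at the step from a local neighbourhood to long-range order. Identical building blocks can be assembled in different ways, and an observation confined to one block cannot distinguish the assemblies.

For long, planar molecules the block can be a double layer, roomy enough to contain all fifteen. So your result would be compatible with identical packing, but also with identical layers stacked differently. In that case the repeats within the layer would agree, while the cells might differ in the stacking direction, perhaps by a doubled axis. The score can't tell you which to expect, and reading it as isostructurality could erase a real effect of the end group. A bare 3-D result from XPac wouldn't decide it either, as that program can reach one by matching every other molecule.

To get a firm answer, repeat the overlay with at least 20 molecules, and 30 if your computer allows. Permit molecular differences, begin at 20% and 20°, and check that an adjoining double layer is represented. Then run XPac and examine which molecules its construct contains. Put the cells in a common setting and follow up any doubling. Claim the same packing only if the construct omits no molecules and the bigger cluster matches without exception.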